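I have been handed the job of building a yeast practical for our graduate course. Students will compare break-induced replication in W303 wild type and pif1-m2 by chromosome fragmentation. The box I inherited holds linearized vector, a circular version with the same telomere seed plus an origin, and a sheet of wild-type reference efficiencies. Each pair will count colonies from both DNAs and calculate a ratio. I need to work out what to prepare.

A circle reports competence only if the cells can establish and keep it, and one bearing a telomere seed can give no transformants at all in pif1-m2. I would have assumed that an intact plasmid works in any repair mutant. My students could end up dividing by zero, or by a count so low that the mutant looks healthy.

So I will stock a seed-free CEN/ARS plasmid with the matching marker. Every pair will split each strain's competent cells, adding 100 ng of that plasmid to one tube and 100 ng of linear vector to the other. They will correct both counts for the share plated and divide linear by circular. We will compare strains over at least three independent preparations.

The reference sheet has to go. Its numbers belong to the old circle, and a different denominator shifts the scale, so students must measure wild type themselves.

I only know of this failure for one vector in S288C, with no tested mechanism. Before term I will try both circles in our W303 strains, plating all of the mutant's seed-bearing transformation and finding countable dilutions for the rest.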